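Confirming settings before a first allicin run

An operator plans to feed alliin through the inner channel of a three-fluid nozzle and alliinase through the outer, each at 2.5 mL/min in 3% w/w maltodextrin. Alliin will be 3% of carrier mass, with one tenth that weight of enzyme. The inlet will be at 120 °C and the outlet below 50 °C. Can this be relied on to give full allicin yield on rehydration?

Yes. Under these conditions the freshly dried powder reaches theoretical yield, given active enzyme and sound alliin to start with.

The channel assignment is the part to protect from well-meant changes. Moving alliinase to the core to shield it cuts allicin by over a fifth at these flows. Some of the alliin is then no longer available, and dosing the solution with new enzyme leaves the shortfall in place. How that alliin is lost remains unproven, but the remedy works regardless. The enzyme loading is also sufficient, and raising it to equal the alliin brings no benefit.

Good settings will not protect the product from damp. At 25 °C and 75% relative humidity, expect most of the yield to be gone within a week.

For routine batch release, let a dissolved sample stand for one hour and compare its allicin with the nominal alliin mass multiplied by 0.46. If a low sample responds to added enzyme, unconverted alliin was still present. Run the process as planned and transfer the powder straight into dry, airtight containers.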